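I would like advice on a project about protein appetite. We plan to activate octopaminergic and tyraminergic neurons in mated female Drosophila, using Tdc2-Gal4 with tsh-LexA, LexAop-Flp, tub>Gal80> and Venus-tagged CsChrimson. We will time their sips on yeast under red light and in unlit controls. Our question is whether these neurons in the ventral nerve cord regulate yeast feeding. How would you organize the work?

Dissect before you run the feeding assay. With Trh-Gal4, this same flip-out leaves a few lateral subesophageal and posterior lateral protocerebral brain neurons labeled, so the longer sucrose sips it produces in starved males cannot be assigned to the cord alone. That finding concerns the serotonergic driver. Your combination needs its own images, since neither the crossing scheme nor a response to light establishes where the channel is.

Take several females of exactly the genotype you will test, and image Venus in both brain and cord. Without changing settings, image full Tdc2-Gal4 flies as a positive control and sisters lacking CsChrimson for background.

If cell bodies appear only in the cord while the positive control shows clear brain cells, describe your line as restricted to the cord within detection limits. If any brain cell bodies appear, record their groups. Pictures will not tell you whether they influence yeast feeding, so in that case run the assay and attribute any change to the cord and those named brain groups together.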